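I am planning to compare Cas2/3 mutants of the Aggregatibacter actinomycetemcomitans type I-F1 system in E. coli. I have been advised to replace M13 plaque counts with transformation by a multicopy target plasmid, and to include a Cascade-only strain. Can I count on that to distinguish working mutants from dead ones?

Yes. Cascade suppresses M13 plaques by itself, whereas efficient interference with a multicopy plasmid requires Cas2/3 as well. Cascade still has a marked partial effect on transformation, and your extra strain measures exactly that.

Run the mutants in triplicate next to Cascade plus empty vector and Cascade plus wild-type Cas2/3, without varying crRNA, host or induction. Express interference as non-target over target colonies per microgram. Once the controls stand clearly further apart than the replicate scatter, score each mutant between them, counting only interference above Cascade alone as Cas2/3 function.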